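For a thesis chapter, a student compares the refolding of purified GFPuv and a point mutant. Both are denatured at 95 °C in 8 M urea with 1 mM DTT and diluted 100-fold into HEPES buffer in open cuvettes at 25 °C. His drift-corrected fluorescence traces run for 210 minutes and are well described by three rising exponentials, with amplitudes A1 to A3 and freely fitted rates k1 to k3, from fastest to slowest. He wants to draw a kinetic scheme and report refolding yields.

1. Do three phases establish three folding routes?

They do not. Even unreduced GFP can show chromophore maturation, usually near 0.02 min⁻¹ and amounting to 10–20% of recovery. Treating it as folding understates the true routes' fractions and inflates the yield.

2. Which experiment identifies the last phase?

He should add 5 mM dithionite during each variant's denaturation, dilute into aerated buffer without it, and follow reoxidation for five half-times. He fits F = A[1 − exp(−kmat·t)] and compares each kmat with the same variant's k3. A match supports maturation, while a mismatch suggests trapping or aggregation. Immature protein is still only inferred, although intact mass spectrometry may show species 2 or 20 Da heavier.

3. What belongs in the chapter if they match?

He should draw two parallel folding routes, weighted A1/(A1 + A2) and A2/(A1 + A2). A separate branch runs from unfolded immature protein through folded dark protein to fluorescent protein, contributing A3/(A1 + A2 + A3). He can report yield as (A1 + A2) divided by the native signal, stating that A3 is excluded.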